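Whenever cells must do some work to produce our signal, a treatment can move the reading by changing that work. Take calcein, which glows only after cellular esterases process it. Bright intestinal organoids supposedly pump it out poorly. But microbial colonization can yield brighter organoids despite more pump in the tissue, possibly because it also raises the esterases. Brightness alone cannot separate the two.

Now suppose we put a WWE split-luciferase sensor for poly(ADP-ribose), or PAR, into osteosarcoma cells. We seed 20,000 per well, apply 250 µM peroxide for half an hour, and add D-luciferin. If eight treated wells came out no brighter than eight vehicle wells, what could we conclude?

Again an enzyme stands between the biology and our number. For esterase, read luciferase, and for colonization, read peroxide. If the treatment hinders that enzyme, plentiful PAR gives little light, and we wrongly announce that the sensor is broken or the polymer has already gone.

So we could conclude very little. You couldn't deduce this from organoids, but the sensor's response at half an hour increases only from about 12.5 to 50 µM. Above that, luminescence is suppressed, probably by oxidative interference, although PAR is still present at 250 µM. Before touching the timing or construct, repeat at 25 and 50 µM beside a matched nonbinding WWE mutant, R163A. Compare each with its own vehicle wells. A rising sensor with a level mutant means PAR, while a drop in both means interference.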